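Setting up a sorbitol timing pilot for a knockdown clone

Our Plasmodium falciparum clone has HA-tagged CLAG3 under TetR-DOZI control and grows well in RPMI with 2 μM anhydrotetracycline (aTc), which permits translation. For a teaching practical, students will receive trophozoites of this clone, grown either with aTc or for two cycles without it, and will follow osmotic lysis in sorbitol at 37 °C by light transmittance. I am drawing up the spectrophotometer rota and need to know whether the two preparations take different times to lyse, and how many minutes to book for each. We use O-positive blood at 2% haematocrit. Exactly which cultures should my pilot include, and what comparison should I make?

Sorbitol enters infected cells through the surface anion channel to which CLAG3 contributes, so withdrawing aTc may slow lysis. The size of the delay cannot be assumed, because repression is incomplete and other CLAG proteins may sustain transport. Two cycles is a sensible interval, since CLAG3 is made in schizonts and carried into the next erythrocyte.

The tag and aptamer array could lower CLAG3 activity even with aTc present, so the induced clone might already lyse more slowly than its parent. A parental culture would be necessary to claim that it represents normal permeability. The rota, however, depends only on the two preparations students will receive, and their times can be measured directly. Likewise, an aTc-treated parent or an HA blot would help explain a difference, or its absence, without changing the booking.

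Parasite age does bear on the timing, because permeability rises as trophozoites mature. If withdrawal shifted development, or the cultures were harvested at different stages, the pilot could give a gap that failed to recur in class. Splitting one synchronised culture into the same blood and harvesting at the intended teaching stage addresses this. Differences in parasitaemia mainly alter the amplitude of the transmittance change, as uninfected cells remain intact, so each trace should be scaled to its own plateau. Half-times will reveal a difference in rate, but they would underestimate how long the instrument is occupied.

Pilot just two cultures, split from one synchronised stock of the clone: one kept in 2 μM aTc and one washed and grown without it for two cycles. Prepare stage-matched trophozoites as for the class and record triplicate traces to plateau at 37 °C. Compare half-lysis times, and book each preparation's longest time to plateau plus five minutes for handling. I am confident this will settle the rota, even if the times prove similar.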